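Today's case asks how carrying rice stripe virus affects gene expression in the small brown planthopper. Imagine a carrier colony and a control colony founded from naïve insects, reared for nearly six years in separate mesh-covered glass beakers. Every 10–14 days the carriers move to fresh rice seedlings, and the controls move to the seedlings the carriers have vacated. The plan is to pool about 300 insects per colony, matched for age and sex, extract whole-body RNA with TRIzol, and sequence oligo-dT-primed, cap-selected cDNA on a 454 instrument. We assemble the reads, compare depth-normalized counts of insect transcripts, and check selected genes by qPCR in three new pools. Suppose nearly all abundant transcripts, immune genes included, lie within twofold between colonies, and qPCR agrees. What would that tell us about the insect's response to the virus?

The comparison depends on where the virus goes before any RNA is extracted. Carriers release it in saliva while feeding, and 10–14 days is enough for infection to develop in rice seedlings. The controls then feed on those same plants, which is the natural route of acquisition. Carriers also leave eggs inside the leaf sheaths, and because the virus passes through eggs, infected nymphs can hatch directly into the control colony. The mesh blocks neither route. A few infected controls would barely dilute a difference, but six years provides roughly 150–220 transfers, with maternal transmission maintaining infection between them. Substantial infection and interbreeding are therefore likely.

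Pooling next averages infected and uninfected individuals. For illustration, a gene induced fourfold in every carrier would differ only 1.6-fold between colonies if half the controls were infected. Whole-body extraction further dilutes responses confined to the gut, salivary glands or ovaries.

TRIzol recovers both viral and insect RNA, but library preparation leaves most viral RNA behind. The genomic segments lack caps and poly(A) tails, and the viral messages, although capped, are generally not polyadenylated. Scarce viral reads would therefore not clear the controls. The insect transcripts continue into the final counts, and qPCR on new pools confirms those counts while sampling the same compromised colonies.

The result would thus say little about the response to the virus. It most likely reflects two infected colonies resembling each other, and it cannot establish tolerance or immune evasion. Before sequencing, individuals from both colonies should be tested by RT-qPCR with random or virus-specific priming, or by a capsid protein immunoassay. The control colony should be refounded from verified virus-free insects of similar genetic background, with each colony receiving its own fresh, unexposed seedlings. That also removes the dietary difference between fresh plants and previously fed-on ones.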